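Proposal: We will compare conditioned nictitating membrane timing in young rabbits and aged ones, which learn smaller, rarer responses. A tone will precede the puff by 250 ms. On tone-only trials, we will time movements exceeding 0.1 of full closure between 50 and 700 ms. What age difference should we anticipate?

Review: Your groups differ in something besides timing that could enter the score, and such differences get credited to the property being measured. On coarse electrode grids, for instance, intricate brain waves look faster, probably through averaging.

Here the extra ingredient is learning strength. In mice, a 0.1 threshold admits small, randomly timed movements, which make up more of a poor learner's detections. If rabbits behave likewise, expect aged latencies to drift toward your window's middle, 375 ms. Both onset and peak could look late with timing intact.

Please plot amplitude against latency, looking for small movements strewn across the window. Include each trial's amplitude in the main onset and peak models, confirm that the ages overlap in amplitude, and report unadjusted estimates alongside.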